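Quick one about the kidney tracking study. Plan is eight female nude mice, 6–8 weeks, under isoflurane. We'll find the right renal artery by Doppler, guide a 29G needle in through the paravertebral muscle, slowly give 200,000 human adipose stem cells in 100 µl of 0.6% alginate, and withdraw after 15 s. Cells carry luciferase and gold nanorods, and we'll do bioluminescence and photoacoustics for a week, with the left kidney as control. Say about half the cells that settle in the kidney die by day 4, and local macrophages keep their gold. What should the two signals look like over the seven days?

Your needle is nearly as wide as the artery, and alginate can crosslink with calcium, so bleeding or blockage could injure the kidney and restrict luciferin delivery. However, blood calcium is well below usual gelling concentrations, and slowly injected 0.6% alginate should mostly dilute and pass through. Distorting the trend would take substantial, lasting loss of perfusion, which I'd expect from an occasional failed injection. Doppler after withdrawal should identify those animals.

The gold also absorbs some luciferase light, but its amount stays roughly constant, so this should barely affect the relative decline. Laser pulses can reshape nanorods and weaken their signal, though that should be minor at modest fluence.

The main difference is that luciferase needs living cells, whereas gold gives a signal in whichever cell holds it. After any early washout, expect right-kidney bioluminescence to fall to about half by day 4, then level off or decline further if cells keep dying. The photoacoustic signal should stay roughly flat through day 7, perhaps shifting modestly as macrophages repackage the rods. The left kidney should remain near background. Read bioluminescence as survival and photoacoustics as the location of the gold, which will overstate the surviving cells about twofold by day 4.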